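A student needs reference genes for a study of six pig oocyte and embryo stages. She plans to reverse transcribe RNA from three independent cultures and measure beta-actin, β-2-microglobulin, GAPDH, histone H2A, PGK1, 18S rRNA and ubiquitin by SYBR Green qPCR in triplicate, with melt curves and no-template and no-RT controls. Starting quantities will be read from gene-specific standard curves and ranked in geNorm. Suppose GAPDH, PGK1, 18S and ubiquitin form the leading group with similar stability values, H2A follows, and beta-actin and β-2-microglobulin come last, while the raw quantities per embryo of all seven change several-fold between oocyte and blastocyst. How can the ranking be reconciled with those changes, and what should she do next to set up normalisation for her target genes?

The geNorm ranking measures how constant each gene's ratio to the other candidates is across samples. Anything that shifts all seven together cancels. Between oocyte and blastocyst, maternal RNA is degraded, the embryonic genome activates and cell number rises, so RNA content per embryo changes greatly. Genes that follow this overall pattern can vary several-fold while keeping steady ratios.

One concern is that GAPDH and PGK1 are both glycolytic, so shared regulation could cancel in their ratio and pass for stability. However, each gene's initial score averages six pairwise comparisons, and only one is with its partner. If co-regulation were driving the ranking, the pair would agree closely with each other and poorly with the rest. Instead, 18S and ubiquitin, which serve unrelated functions, perform about equally well. The effect is therefore probably small, and rerunning geNorm with each glycolytic gene omitted in turn would confirm this without further bench work.

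Another concern is that stages differ in polyadenylation and in the proportion of ribosomal to messenger RNA, so reverse transcription yield might not cancel equally for every transcript. A large effect should separate 18S from the three mRNAs, which has not happened. Random priming throughout also protects targets whose poly(A) tails change.

The ranking and the raw changes are thus compatible, and the leading group is a sound basis for normalisation. She should take the geometric mean of the GAPDH, PGK1, 18S and ubiquitin quantities for each sample and divide each target quantity from the same cDNA by it, leaving out beta-actin and β-2-microglobulin. The geNorm pairwise variation will show whether three genes suffice, in which case 18S, ubiquitin and one glycolytic gene are the natural choice. The results will express abundance relative to the reference transcript pool. Copies per embryo are a separate quantity, requiring counted embryos and an RNA spike added before extraction.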